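A biologist used to human stem cells would naturally expect to collect blood progenitors from dog cultures at about day twelve. Under one common style of culture, however, they emerge around days six to seven and can disappear by day nine, for reasons of species or protocol that remain unresolved. Later harvests contain plentiful cells of the wrong kind.

The general point is that a triggered state may be temporary. As turnover continues, the material becomes more abundant while the state of interest passes, and replication cannot retrieve it.

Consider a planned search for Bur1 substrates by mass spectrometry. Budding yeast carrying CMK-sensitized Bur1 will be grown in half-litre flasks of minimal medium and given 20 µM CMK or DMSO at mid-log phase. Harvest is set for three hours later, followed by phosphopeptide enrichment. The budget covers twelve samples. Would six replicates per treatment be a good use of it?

Here the dephosphorylated proteins correspond to the progenitors, and three hours to day twelve. Substrates can regain phosphate within about one cell cycle in liquid, probably because kinase synthesis continues as free inhibitor is lost. Six replicates could thus measure a shrunken difference very precisely, and true substrates would be left off the list.

Settle the timing before the replication, especially as recovery is not reported consistently across laboratories. First confirm sensitivity by spotting dilute cells on 10 µM CMK agar, where growth can stay blocked for days. Next, blot the phosphorylated Rpb1 linker at 0, 15, 30, 60 and 90 minutes in the intended medium. If it is low at 15 minutes, harvest then, staggering the doses so that every flask gets equal exposure. Spend the twelve samples on triplicates of sensitized and parent cells, each with and without CMK.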